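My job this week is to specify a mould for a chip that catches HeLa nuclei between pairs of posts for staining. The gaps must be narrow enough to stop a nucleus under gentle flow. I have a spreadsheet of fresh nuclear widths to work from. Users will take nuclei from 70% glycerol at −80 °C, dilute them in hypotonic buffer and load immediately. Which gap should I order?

My spreadsheet describes fresh nuclei, but the chip will receive stored ones. On glass, just after dilution, those are about a quarter narrower, so they might slip between my posts. I can't assume the same figure in suspension. Multiplying fresh width by 0.74 gives me a first sketch, though it is unproven as a design rule. I'll measure about 20 thawed nuclei suspended in the running buffer, at the intended loading time, and order gaps comfortably below the smaller widths I find.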